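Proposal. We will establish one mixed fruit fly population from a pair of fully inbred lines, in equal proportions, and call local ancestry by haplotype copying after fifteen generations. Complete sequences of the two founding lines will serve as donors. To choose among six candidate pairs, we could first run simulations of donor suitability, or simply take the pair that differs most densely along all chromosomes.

Review. Choosing by divergence gave me pause, because a method that recognises origins through representatives can struggle when those representatives favour neither origin. With unobserved human sources, this is probably why Fst says so little about expected accuracy, and why the panel contrast Rst is worth calculating.

That problem requires a gap between the donors and the real ancestors, and this design has none. The donors are the founders, so every site at which the lines differ is directly available to the model as an ancestry marker. Simulating donor suitability would answer a question that doesn't arise. Take the pair with the densest differences along the chromosomes and set up the cross.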